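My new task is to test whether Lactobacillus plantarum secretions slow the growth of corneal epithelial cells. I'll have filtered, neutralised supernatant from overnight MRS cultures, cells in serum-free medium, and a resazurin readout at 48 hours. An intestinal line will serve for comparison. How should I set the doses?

Every increase in dose also brings more carrier, onto cells whose tolerance I don't know. Enough of it could disable them and be scored as specific inhibition. Reserpine misleads that way: a dose accepted for blocking drug pumps in related bacteria stunts Mycoplasma hyopneumoniae, mimicking restored antibiotic sensitivity.

My carrier, MRS, can halve the MTT signal of bronchial BEAS-2B cells at about 3% in a day, yet H69 cholangiocytes need tenfold more. For corneal cells I can only suspect trouble, but it would exaggerate the bacterial effect, and a crippled control couldn't correct it.

I'll therefore borrow nobody's dose. Both lines will get sterile, pH-matched broth for 48 hours, from 4% by halves to 0.0625%. I'll compare supernatant with matched broth only where both retain about 90% of their untreated signal.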